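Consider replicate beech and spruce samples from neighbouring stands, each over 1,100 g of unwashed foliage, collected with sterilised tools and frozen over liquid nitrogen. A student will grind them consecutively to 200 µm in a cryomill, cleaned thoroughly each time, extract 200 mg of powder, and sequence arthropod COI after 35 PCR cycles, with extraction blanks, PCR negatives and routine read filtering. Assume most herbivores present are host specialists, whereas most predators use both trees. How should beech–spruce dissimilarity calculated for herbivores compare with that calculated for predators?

Unwashed foliage carries DNA from the arthropods that live and feed on it, in frass, saliva, silk, eggs and small whole animals. Cryomilling spreads this material through the powder, and COI sequencing turns it into a list of taxa for each sample. Dissimilarity then measures how little two lists overlap. Host specialists will appear mainly on one tree's list, whereas animals using both trees will tend to appear on both.

Powder carried over in the mill could make the lists look more alike, and extraction blanks would not reveal that. After thorough cleaning, though, any residue is diluted into over a kilogram of the next sample. Even 10 mg would be only roughly one part in 100,000, too little to blur the comparison after routine filtering.

Beech–spruce dissimilarity should therefore be higher for herbivores than for predators. The herbivores will form largely separate beech and spruce assemblages, while the predators will overlap substantially, although patchy detection of rare species will keep their dissimilarity above zero.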